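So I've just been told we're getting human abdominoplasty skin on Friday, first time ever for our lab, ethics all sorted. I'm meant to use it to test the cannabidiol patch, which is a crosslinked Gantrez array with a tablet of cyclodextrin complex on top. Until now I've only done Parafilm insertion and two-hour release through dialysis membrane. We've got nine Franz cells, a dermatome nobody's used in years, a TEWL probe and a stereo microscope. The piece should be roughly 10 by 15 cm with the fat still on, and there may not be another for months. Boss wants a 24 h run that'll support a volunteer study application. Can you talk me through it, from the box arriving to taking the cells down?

Check tip loss as well as delivery, because tablets rich in hydroxypropyl-β-cyclodextrin can make Gantrez/PEG needles leave their tips in skin despite passing Parafilm tests. Yours may differ, so rehearse for 24 h on pig skin before Friday, with a new dermatome blade and glucose tablets as controls. Loss only with cyclodextrin means changing hydrogel, starting with PVA/PVP crosslinked with citric acid.

Check cannabidiol's solubility and 24 h stability in your receptor, since plain PBS won't provide sink conditions. I'd start with PBS containing 1 to 2% polysorbate 80.

On arrival, log the tissue, keep it cool and handle it at containment level 2. Pin it taut and dermatome to about 500 µm, or thicker if your needles would pierce through. If the dermatome struggles, trim off the fat and use full thickness, accepting lower receptor levels. Run fresh, and freeze spare pieces flat in foil at −20 °C.

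Mount over degassed, stirred receptor, equilibrate to 32 °C at the surface, and replace pieces with outlying high TEWL. Allocate five complete patches, three controls with needle-free hydrogel film plus tablet, and one blank. Insert on a firm support with consistent force for 30 seconds, confirming penetration by staining an offcut. Remount, wet each tablet identically, add a light weight and occlude. Sample at 0, 1, 2, 4, 6, 8 and 24 h, replacing the volume and excluding light and bubbles.

At takedown, examine each array and skin site under the microscope before swabbing, recording the percentage of tips missing. Resolve any loss before involving volunteers. Extract tablet residue, array, swabs, chamber rinses and skin separately in methanol, using glass. Expect much of the delivered cannabidiol to remain in the skin, and present this as single-donor pilot data.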